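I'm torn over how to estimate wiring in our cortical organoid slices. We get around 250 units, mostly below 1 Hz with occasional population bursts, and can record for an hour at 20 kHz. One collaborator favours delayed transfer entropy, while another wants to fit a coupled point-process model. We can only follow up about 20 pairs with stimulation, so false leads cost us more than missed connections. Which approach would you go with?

I'd go with the coupled point-process model, kept small and checked against cross-correlograms. Your main source of false leads will be population bursts, and a model can account for shared activity explicitly, whereas pairwise transfer entropy tends to score it as coupling. Transfer entropy is more attractive with plentiful spikes and an interest in nonlinear interactions. It also rewards pairs where a spike predicts silence, which are often unconnected. If your collaborator runs it alongside, scan delays in roughly 1 ms bins and keep only pairs positively correlated at their correlogram's peak lag, since a real synapse can look negative at the wrong lag. How much that helps in organoids is uncertain, so check it on simulated trains with your rates and bursts.

A unit at 0.5 Hz gives only 1,800 spikes an hour, and you have about 62,000 directed pairs, so screen first. Remove duplicate units and keep stable ones with at least several hundred spikes. Compute correlograms in 0.5 ms bins and look for narrow, one-sided peaks at about 1 to 6 ms, above a baseline jittered within 10 to 20 ms windows. Reject almost perfectly timed, near-zero-width peaks, which often mean one neuron detected at both soma and axon.

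For each target, fit a regularised Poisson GLM in 1 ms bins, including its own spike history, the shortlisted inputs and the smoothed population rate excluding the cells being tested. Keep couplings that are positive, appear in both halves of the recording and survive removal of bursts. Run the whole pipeline on jittered data too, and set the threshold so that it yields almost nothing. That controls chance findings, although fast common input can still slip through. If nobody has time to build this, GLMCC is a published, ready-made alternative that fits the correlograms directly.

Rank the survivors by the lower confidence bound on their strength, favouring sources you can stimulate in isolation. Test the best five first, and don't fill all 20 slots if only eight are convincing. I'd spend two or three on unconnected pairs at similar distances, to reveal direct activation by the stimulus.

If too little survives outside bursts, record longer before loosening the threshold, or stimulate promising sources while watching the whole array, which tests many targets at once. Have the pipeline ready beforehand so you can stimulate the same day, before units drift.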